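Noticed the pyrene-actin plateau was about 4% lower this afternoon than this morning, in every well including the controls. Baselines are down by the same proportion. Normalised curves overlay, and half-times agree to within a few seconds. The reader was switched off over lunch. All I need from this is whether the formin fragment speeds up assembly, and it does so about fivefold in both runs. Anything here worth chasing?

No, nothing here needs chasing. A drop of the same proportion in baselines and plateaus, controls included, points to a small change in reader sensitivity, most likely from restarting the lamp. That scales the signal without affecting the kinetics, and your formin fragment speeds up assembly about fivefold in both runs.

Compare each run with its own controls and report the normalised curves and half-times. If you ever need raw intensities to match more closely, let the reader warm up for 20 to 30 minutes and keep the gain fixed.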